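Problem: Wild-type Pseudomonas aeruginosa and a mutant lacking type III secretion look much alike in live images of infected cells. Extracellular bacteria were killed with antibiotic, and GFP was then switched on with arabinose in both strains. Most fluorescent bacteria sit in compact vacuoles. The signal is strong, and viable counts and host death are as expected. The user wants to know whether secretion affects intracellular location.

Likely cause: Arabinose induction of the GFP plasmid can suppress secretion and cytoplasmic spread in wild type, while the mutant is vacuolar regardless. Your routine checks can miss this.

Remedy: Replace the inducible plasmid in secretion-competent strains with a GFP reporter driven by a type III secretion promoter. Reserve arabinose induction for the null mutant. Report reporter results as covering only bacteria expressing the system, since the others remain invisible.

Confirmation: Compare wild-type spread under each label, because evidence for this effect is confined to one strain background and construct.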